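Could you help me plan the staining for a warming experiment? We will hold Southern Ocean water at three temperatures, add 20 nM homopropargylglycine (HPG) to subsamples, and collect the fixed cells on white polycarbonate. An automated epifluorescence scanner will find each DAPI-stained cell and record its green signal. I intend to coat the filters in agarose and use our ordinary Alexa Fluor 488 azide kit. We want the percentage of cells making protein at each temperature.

A scanner, like a person at the microscope, can score a cell only when its signal clears the background. In Southern Ocean communities, ordinary azide reveals about half as many active cells as picolyl azide with copper protectant, so changing kits matters most. Use the whole formulation, since extra copper or ordinary azide brings no clear gain.

Leave out the agarose, which doubles background in aged seawater when applied before clicking. Put bare filter wedges in 300 µl of kit mixture containing 10 µM Alexa Fluor 488 picolyl azide and a 2:1 CuSO4/protectant mix (2 mM copper). Allow 30 minutes in the dark at room temperature, then rinse.

Dry each wedge, cells downward, on a slide coated with 3% gelatine and peel it away. In aged seawater, moving to glass lowers background about threefold. Count before and after to check recovery, and inspect the peeled membrane, because fragments may inflate counts.

For each temperature, include a control killed before HPG addition. Turn off automatic exposure, choose a threshold that leaves under 2% of killed cells positive, and scan at least 800 cells per replicate.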